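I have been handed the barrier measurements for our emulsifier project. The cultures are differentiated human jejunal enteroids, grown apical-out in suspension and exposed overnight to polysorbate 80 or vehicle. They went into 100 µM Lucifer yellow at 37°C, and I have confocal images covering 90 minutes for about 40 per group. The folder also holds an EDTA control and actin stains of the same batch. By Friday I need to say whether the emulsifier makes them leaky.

First I need to settle which way the epithelium faces, because that decides what brightness means. These are apical-out, which I can verify from the outer brush border in the actin images.

Differentiated basal-out enteroids would worry me. They can pump Lucifer yellow into a sealed lumen, probably through apical BCRP, so healthy ones glow. There I would preload, follow retention and confirm a drop with EDTA. Evidence for that is limited and labs disagree, so it needs checking in any basal-out culture.

My enteroids pump toward the bath, so transport cannot be filling their interiors. Ordinary exclusion scoring is right.

For each enteroid and time point, I will divide interior intensity by adjacent bath intensity. I will tally small, round, thin-walled ones separately, since their barriers may be immature. Vehicle controls should stay dark for the 90 minutes, and EDTA controls should fill. I will put the cutoff between those populations, call anything above it leaky, and compare the leaky fractions for polysorbate and vehicle.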